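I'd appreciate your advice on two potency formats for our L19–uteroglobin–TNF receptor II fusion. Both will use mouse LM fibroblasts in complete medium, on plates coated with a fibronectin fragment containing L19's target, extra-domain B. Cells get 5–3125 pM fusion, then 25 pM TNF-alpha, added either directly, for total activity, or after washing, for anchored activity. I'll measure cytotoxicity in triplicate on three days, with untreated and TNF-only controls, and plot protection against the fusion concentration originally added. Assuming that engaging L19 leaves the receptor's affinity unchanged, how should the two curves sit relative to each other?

Uteroglobin dimerises the fusion, giving it two L19 arms to grip the coating and two receptor domains to capture TNF. Washing removes the free fusion and leaves the bound fraction, which bivalent binding should largely hold in place. An unwashed well contains that same anchored material plus everything still in solution.

Both curves should therefore rise with dose, with the washed curve to the right, at a higher apparent EC50. Anchoring does concentrate the inhibitor beside the cells, but this should not reverse the order, because both formats use coated plates and share that benefit.

The gap depends mainly on how much fusion is captured before washing. Nearly complete capture would bring the curves close together, whereas retaining a fifth would give roughly a fivefold shift. Your top dose is 125 times the TNF concentration, so even modest retention could give strong protection there, although a sparse coating would lower the plateau. Because you plot the concentration added, read the shift mainly as a measure of retention, with no loss of potency per molecule implied.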